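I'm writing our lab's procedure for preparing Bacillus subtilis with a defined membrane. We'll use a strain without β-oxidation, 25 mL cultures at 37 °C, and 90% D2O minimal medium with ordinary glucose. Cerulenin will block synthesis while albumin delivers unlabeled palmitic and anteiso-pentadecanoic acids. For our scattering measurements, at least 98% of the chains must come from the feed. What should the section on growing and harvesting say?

It needs a stopping rule, and there is a trap in choosing one. When you grow out an unwanted component, it seems natural to divide by the dilution factor until the remainder is small enough. That yields only a lower limit on the remainder, because living cells may still be topping it up.

By that rule, two 1:20 passages would comfortably meet your 98%. Under your conditions, though, native chains are cleared and the cells adapted only after five to eight. Incomplete inhibition early on could account for this, but the idea hasn't been tested. A two-passage procedure could have people certifying healthy-looking cultures that miss your specification. I would write this instead:

"Adapt the cells to heavy water stepwise. Titrate each cerulenin batch, beginning near 50 µg/mL, and add it fresh. Supply each fatty acid at 8 mg/L with 10 g/L fatty-acid-free albumin. Dilute 1:20 at OD600 0.8–1.0, expecting five to eight rounds. In each round, include a culture with cerulenin but no fatty acids, and treat growth in it as failure of the block. Examine methyl esters by GC/MS every round, counting both unsupplied species and the broader, earlier peaks of partly deuterated, cell-made chains. Harvest when these together are below 2%, and confirm that figure on the harvested cells."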